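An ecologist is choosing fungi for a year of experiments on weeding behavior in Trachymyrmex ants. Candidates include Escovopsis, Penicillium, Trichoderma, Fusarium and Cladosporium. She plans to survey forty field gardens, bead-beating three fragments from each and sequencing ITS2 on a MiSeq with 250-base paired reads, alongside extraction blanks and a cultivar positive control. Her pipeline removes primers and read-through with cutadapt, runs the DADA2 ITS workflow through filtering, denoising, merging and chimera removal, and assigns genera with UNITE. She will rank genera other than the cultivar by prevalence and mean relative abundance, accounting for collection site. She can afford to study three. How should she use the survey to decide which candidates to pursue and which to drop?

The survey can justify dropping a candidate only if that fungus would have survived the journey from garden to final table. Bead-beating should open all five genera adequately, blanks should expose laboratory Penicillium and Cladosporium, and UNITE should generally suffice at genus level. Cultivar DNA will consume many reads, but that reduces sensitivity for all candidates roughly alike.

Quality filtering is less neutral. Besides removing poor reads, it can select among taxa, because read quality depends partly on sequence. The DADA2 ITS workflow avoids fixed truncation to preserve length variation, so poor tails count toward the expected-error limit. A genus whose ITS2 contains GC-rich stretches and long homopolymers may lose most of its reads in every sample. Trichoderma and its relative Escovopsis are plausible casualties, although whether either suffers on this run is uncertain. Cutadapt's removal of read-through will not help amplicons longer than the reads, and merging can also discard unusually long ones. Neither a clean cultivar control nor good overall retention would reveal such losses, since both mainly describe the cultivar. A common garden weed could therefore look rare.

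Before ranking, she should classify the primer-trimmed, unfiltered forward reads using roughly their first 150 bases, and compare each candidate's share with its share in the final table. If any genus is disproportionately depleted, she should rerun all samples using forward reads alone, truncated before the quality drop, and rank from that table. She can then pursue the three candidates most prevalent across sites, using relative abundance to break ties because ribosomal copy number makes it the weaker measure.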